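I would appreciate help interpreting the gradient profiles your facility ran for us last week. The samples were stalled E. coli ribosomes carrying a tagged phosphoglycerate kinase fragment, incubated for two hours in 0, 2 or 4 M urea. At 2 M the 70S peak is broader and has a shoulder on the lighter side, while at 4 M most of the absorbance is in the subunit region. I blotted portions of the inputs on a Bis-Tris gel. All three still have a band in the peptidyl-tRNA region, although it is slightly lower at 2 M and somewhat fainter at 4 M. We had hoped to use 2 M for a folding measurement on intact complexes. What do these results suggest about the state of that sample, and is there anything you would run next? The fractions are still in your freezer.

I would not treat the 2 M sample as intact. The broad peak and light shoulder suggest a mixture of 70S with loosened or dissociating particles, and at 4 M dissociation is extensive. The blot is less reassuring than it looks, because peptidyl-tRNA can survive after the ribosome comes apart.

The lower band at 2 M need not mean further damage. Peptidyl-tRNA can run faster after incubation at intermediate urea concentrations, even in SDS, through an effect on the tRNA that is not well understood. The alternatives are proteolysis or tRNA cleavage by RNase I, which commonly accompanies E. coli ribosomes and becomes active when they are destabilised. The fainter 4 M band could reflect degradation, hydrolysis or aggregation.

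I would run the following, in this order:

1. Blot across the 0 and 2 M gradients, including the top fractions. Tag in the 50S region indicates split complexes, and tag at the top indicates released chains.

2. Extract RNA from the inputs and the 70S, shoulder and subunit fractions, and run a denaturing gel. Fragmented 16S and 23S rRNA at 2 M would support nuclease damage, while intact rRNA would favour simple dissociation. The ratio of the two will also help identify the shoulder.

3. Digest the inputs with RNase A and EDTA, then blot at matched urea concentrations. If the released chains comigrate, the shift lies in the tRNA, though that does not show it was cut. A persistently smaller chain points to proteolysis.

The frozen fractions will do for RNA and blots, but use fresh material for further gradients, since thawing can itself alter the profile.

For that run, compare 0, 1, 1.5 and 2 M urea at 15 to 30 minutes and two hours, with 10 to 15 mM magnesium and SUPERase-In, which inhibits RNase I whereas RNasin does not. If you see persistent RNA cleavage, prepare complexes from an RNase I-deficient strain such as MRE600. Use conditions that keep the tag in a sharp 70S peak while allowing folding to equilibrate, and do not reject them for a slightly lower band alone. If 2 M still fails, a destabilised variant would let you work at lower urea.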